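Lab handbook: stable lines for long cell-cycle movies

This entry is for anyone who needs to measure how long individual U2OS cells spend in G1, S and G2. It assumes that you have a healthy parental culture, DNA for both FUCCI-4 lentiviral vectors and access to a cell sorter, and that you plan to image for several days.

1. Before packaging, remove H1-Maroon1 with EcoRI, religate and verify by sequencing. Left in, it can slow U2OS growth, and the other three reporters resolve interphase without it.
2. Add a different resistance gene to each vector and select for both, because every remaining color oscillates.
3. Gate G1 on low Geminin, modest Cdt1 and moderate SLBP. Reject cells with the strongest Cdt1 and SLBP, as they often divide late or never.
4. Confirm that growth matches the parental culture, since the evidence behind step 1 is narrow.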